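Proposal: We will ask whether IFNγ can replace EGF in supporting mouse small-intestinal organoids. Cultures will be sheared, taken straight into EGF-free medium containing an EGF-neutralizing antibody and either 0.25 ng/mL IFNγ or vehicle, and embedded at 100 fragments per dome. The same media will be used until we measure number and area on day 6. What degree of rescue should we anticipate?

Review: As written, the cells meet the test condition moments after being torn apart. Their behaviour then may say more about the preparation than about their normal capacities. One engineered human line used for electrical recording develops membrane blisters after ordinary pipetting and fresh medium, probably owing to a stray mutation, and so looks less usable than it is with gentler treatment.

Your shearing likewise changes the thing being assessed, though I would not assume a common mechanism. It leaves fragments vulnerable to the very factor you hope will support them. I would expect an understated rescue, perhaps none, and you could wrongly decide that IFNγ cannot substitute for EGF. The vehicle arm will not reveal this, since the loss requires both injury and cytokine.

In complete medium, 0.25 ng/mL reduces establishment when given immediately after disruption, but not 90 minutes later. Please allow all wells the same cytokine-free recovery of at least 90 minutes before applying the test media. Refresh after two days and withdraw IFNγ after four, a working limit chosen because five can reduce stem cells. IFNγ can restore both size and number without EGF, so include a complete-medium reference to see how far your rescue goes.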